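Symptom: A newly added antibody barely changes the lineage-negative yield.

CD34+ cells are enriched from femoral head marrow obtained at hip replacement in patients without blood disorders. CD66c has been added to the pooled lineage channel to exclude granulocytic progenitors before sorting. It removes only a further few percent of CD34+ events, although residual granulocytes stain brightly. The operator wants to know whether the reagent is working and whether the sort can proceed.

The share of CD34+ cells carrying CD66c depends on the tissue and its developmental stage. In fetal liver at 16–22 post-conception weeks, CD66c and CD33 are widespread, and excluding either without mapping it against stem cell markers risks losing stem cells. These samples are adult marrow. Here CD66c is expected on a small granulocyte-committed fraction, so a loss of a few percent is normal, and the bright granulocytes show that the antibody binds. Continue with the routine procedure.

1. Count the cells and record viability and CD34 purity, since both enter the yield calculation.
2. Block Fc receptors, then stain with the established panel and a viability dye. Keep CD66c at its titrated concentration, because extra antibody mainly adds background.
3. Run single-stain controls for compensation or unmixing, along with a marrow control containing everything except the lineage channel.
4. Gate on scatter, singlets, live cells and CD34. Set the lineage boundary from that control, and confirm that residual granulocytes lie well above it. Do not lower the boundary to make the new antibody remove more cells.
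5. Calculate the input as desired cells divided by the product of target gate frequency, viability, CD34 purity and recovery. For example, collecting 20,000 cells with planning values of 0.70, 0.90, 0.90 and 0.50 requires about 71,000 starting cells. Allow extra for controls.
6. Sort the lineage-negative CD34+ population, leaving CD66c in the pooled channel.
7. Rerun a small portion of the collected cells to confirm purity, and record the yield.

Investigate the reagent if granulocytes lose their staining in a tube containing CD66c alone, or if a new lot behaves differently from the previous one. The modest change described here calls for no panel redesign.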